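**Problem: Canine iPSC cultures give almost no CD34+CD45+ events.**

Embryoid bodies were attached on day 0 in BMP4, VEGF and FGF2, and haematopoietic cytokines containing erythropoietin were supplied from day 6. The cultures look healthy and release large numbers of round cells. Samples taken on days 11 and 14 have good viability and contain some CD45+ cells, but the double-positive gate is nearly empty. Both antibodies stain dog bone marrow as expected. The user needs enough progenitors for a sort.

Repeat the differentiation and harvest on day 7, counting embryoid body plating as day 0. The likely cause is late collection. These progenitors arise on days 6–7, when the blood cytokines have barely been added, and may vanish within another two days. The round cells that pile up later are increasingly erythroid, so a longer incubation will not help.

1. Confirm the window by staining daily across days 5–9, since it has not been shown to hold for other lines or media. Measure suspended and attached cells separately.
2. Choose the day with the greatest product of viable cells per well and double-positive fraction. Expect it roughly a day after round cells first show.
3. If you have just one sorter slot, stagger the plates so that they are 6, 7 and 8 days old on that date.
4. As a precaution, recover floating cells during the day 6 change and harvest them with the gently dissociated layer, unless your staining suggests otherwise.
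5. Collect live singlets positive for both markers, and scale up by adding wells.

Treat the product as primitive-like progenitors.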